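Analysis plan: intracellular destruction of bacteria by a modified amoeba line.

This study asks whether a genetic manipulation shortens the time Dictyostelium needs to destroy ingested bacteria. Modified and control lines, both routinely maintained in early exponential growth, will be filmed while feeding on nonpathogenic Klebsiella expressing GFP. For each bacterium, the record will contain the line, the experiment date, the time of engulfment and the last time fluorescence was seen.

The control will be deliberately slowed before any comparison. Sparse cultures can extinguish Klebsiella fluorescence within 3–5 minutes, leaving a true acceleration almost no room to appear, whereas dense cultures take roughly three to six times longer.

Because that effect rests on limited evidence, we will calibrate it with control cells harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. We will adopt the lowest density giving median fluorescence survival of about 15–20 minutes with normal motility and feeding. Both lines will then be harvested at that density, since a denser control would falsely favor the modified line.

We will follow about 30 bacteria per line in each of eight independent experiments, each with its own control. Kaplan–Meier curves will start at engulfment, with bacteria censored if still fluorescent when tracking ends. The endpoint, calculated once per experiment, is 100 × control area / test area under these curves over 0–75 minutes. Values exceeding 100 indicate acceleration.

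We will verify that controls remained slow, that effects do not follow harvest density, and that phagocytosis and macropinocytosis are comparable. Conclusions will cover dense cultures only.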